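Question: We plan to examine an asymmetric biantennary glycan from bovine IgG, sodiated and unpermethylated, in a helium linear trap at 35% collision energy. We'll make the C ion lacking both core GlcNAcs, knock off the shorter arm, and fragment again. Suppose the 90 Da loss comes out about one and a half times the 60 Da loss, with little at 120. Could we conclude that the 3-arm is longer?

Best answer: You'd be reading structure from the tallest peak of an ion that has already been through two reactions. Earlier steps can influence how a product breaks, and where two peaks are fairly close, a modest influence swaps their rank.

With a longer 6-arm, your last preparative step removes the 3-arm. Empirically, and without a known explanation, that turns the familiar 1→6 pattern of 5:3.5:1, for losses of 60, 90 and 120 Da, into about 4:6:1. This is just what you describe, so you would probably be naming the wrong arm.

Such a spectrum supports a longer 6-arm, with no need to invoke a mixture. For 1→3, the 90 Da loss must beat both others at least fivefold. Confirm by starting from the intact glycan and removing the short arm before the core, which should restore about 5:3.5:1.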